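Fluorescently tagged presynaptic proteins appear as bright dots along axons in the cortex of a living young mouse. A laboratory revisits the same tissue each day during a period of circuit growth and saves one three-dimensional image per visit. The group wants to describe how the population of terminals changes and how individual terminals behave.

**Question 1: A dot is missing on Tuesday, and another has appeared nearby. Why is scoring one elimination and one formation unsafe?**

It may be the same dot. During development, puncta travel, break apart and join within minutes. Such scoring exaggerates turnover even among large puncta, and probably does so most in the youngest animals.

**Question 2: What can the daily images reliably provide?**

They give net density change, because moving around inside a volume does not alter the count. Using constant detection settings and sessions of comparable clarity and brightness, divide count by volume to obtain D. Then calculate 100 × (D₂ − D₁)/D₁ field by field. Balanced gains and losses remain invisible.

**Question 3: How can single puncta be studied?**

Film them at each age, collecting two stacks a minute for up to 30 minutes. Track in 3D, starting with a movement threshold of 0.1 µm/s checked against stationary jitter, and tally splits and merges separately. The supporting evidence is narrow, so let these movies decide: daily matching is defensible only if travel beyond the matching radius is negligible.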